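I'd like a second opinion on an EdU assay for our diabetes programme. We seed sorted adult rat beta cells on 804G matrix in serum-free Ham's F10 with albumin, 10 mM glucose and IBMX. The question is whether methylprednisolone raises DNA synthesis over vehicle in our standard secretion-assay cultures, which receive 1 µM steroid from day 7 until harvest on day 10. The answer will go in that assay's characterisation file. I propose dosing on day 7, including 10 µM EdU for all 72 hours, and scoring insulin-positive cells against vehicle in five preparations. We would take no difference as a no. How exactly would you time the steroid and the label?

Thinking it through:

The claim sought is narrow, namely whether methylprednisolone increases DNA synthesis between days 7 and 10 in these particular cultures. The record will be the fraction of insulin-positive cells that incorporated EdU during that same interval.

A delayed response is the first possibility to consider. Quiescent adult beta cells can take days to enter S phase, so a longer steroid exposure might reveal an effect that 72 hours misses. That would matter for a general claim about proliferation, but the secretion cultures are harvested on day 10, and anything later lies outside the question. Likewise, glucose and IBMX may modify the response, but they belong to the conditions being characterised.

Prolonged EdU exposure can damage DNA and impede subsequent cycles. However, a cell is scored after its first S phase, and few adult beta cells would cycle twice in three days. Substantial loss of labelled cells within that time seems a small risk. A short terminal pulse would be worse, as it would collect fewer events and could miss an early wave.

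The steroid might lower insulin content, but these are sorted cells with abundant stores, so they should remain identifiable. Insulin staining also excludes contaminating fibroblasts. The remaining limitation is counting precision, since labelled cells may be uncommon, and five paired preparations are reasonable provided several thousand cells are scored per condition.

The proposed timing is very likely sound, and the assay should go ahead as planned. Add 1 µM methylprednisolone or matched vehicle together with 10 µM EdU on day 7, keep both present through any routine medium change, and fix at 72 hours on day 10. Neither steroid pretreatment nor a chase is needed. If the groups do not differ, record no detectable increase in DNA synthesis during the standard exposure, with the confidence interval for the paired difference.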